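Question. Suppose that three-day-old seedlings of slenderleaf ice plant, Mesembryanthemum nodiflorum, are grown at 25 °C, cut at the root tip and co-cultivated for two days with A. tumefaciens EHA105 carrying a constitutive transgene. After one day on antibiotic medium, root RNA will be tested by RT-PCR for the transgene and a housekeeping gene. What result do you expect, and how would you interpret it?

Model answer. The design treats one organ and relies on that same organ to report success. These need not coincide. A local treatment may promote a process throughout a specimen, while differences between tissues decide where it becomes visible.

In common ice plant, M. crystallinum, removing the root tip raises transformation by EHA105, but GUS staining is concentrated in cotyledons and undetectable in roots. Differing susceptibility is a plausible, untested explanation. I would therefore suspect a normal housekeeping band with a weak or absent transgene band, which could be misread as showing that this species resists transformation. Kinship does not guarantee that result, and PCR may detect expression that staining misses.

Since the wound cannot be trusted to locate expression, the species should be mapped first. I would infect a batch identically with intron-containing GUS, which bacteria cannot splice, ideally under the same promoter. After recovery I would stain whole seedlings and score cotyledons, hypocotyls and roots separately. If the pattern matches common ice plant, I would harvest only cotyledons, blotting and freezing them immediately. Otherwise I would take whichever organ stains most consistently.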